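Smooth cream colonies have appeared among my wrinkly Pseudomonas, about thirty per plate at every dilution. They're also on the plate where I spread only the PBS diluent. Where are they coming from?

Your PBS is the likeliest source. Anything from the culture would thin out with dilution, whereas every plate gets about the same amount of diluent. Contaminated agar or spreading tools could look the same, so incubate these alongside each other:

- Leave one plate unopened. Growth means you should discard that batch.
- Work another with only the spreader or beads. Growth here alone means replacing those and any dipping ethanol.
- Spot old and freshly sterilized PBS on a third, using fresh tips. Growth from only the old confirms the bottle.

If all stay clean, suspect your previous tips or dilution tubes. Meanwhile, switch to single-use PBS aliquots. Smooth revertants can't explain the diluent-only plate, so your stock is probably fine, but repeat any counts that depended on scoring smooth colonies.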